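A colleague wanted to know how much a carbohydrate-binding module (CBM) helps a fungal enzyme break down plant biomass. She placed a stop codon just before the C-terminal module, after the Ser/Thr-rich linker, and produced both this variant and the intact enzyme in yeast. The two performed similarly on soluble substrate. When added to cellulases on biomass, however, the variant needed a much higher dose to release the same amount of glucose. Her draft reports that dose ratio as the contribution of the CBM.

The draft needs a third construct. A leftover glycosylated linker can make an enzyme worse on biomass than its bare catalytic domain, inflating the apparent CBM benefit, possibly severalfold. Normal activity on soluble substrate does not exclude this.

She should produce the catalytic domain alone in the same yeast. It should end a few residues beyond the last helix in a structural model, before the Ser/Thr-rich stretch, because a tighter cut may cost stability. She should then measure all three melting temperatures and run the hydrolyses well below the lowest.

Each protein should be titrated by moles into the fixed cellulase mixture over at least a hundredfold range, to find the dose D that gives equal glucose at a fixed time. D(domain alone)/D(intact) is the net benefit of the CBM with its linker. D(domain plus linker)/D(domain alone) is the leftover linker's effect. Her present figure is the product of the two.

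Findings differ between laboratories, so she should check the linker ratio at several glucose targets, with uncertainties. If it clearly exceeds one, she should lead with the net benefit and show both.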